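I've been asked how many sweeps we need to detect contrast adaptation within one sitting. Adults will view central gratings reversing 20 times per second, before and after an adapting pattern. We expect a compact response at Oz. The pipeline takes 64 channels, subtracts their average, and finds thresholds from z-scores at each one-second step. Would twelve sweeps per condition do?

That depends on the noise, and I notice that we're correcting one small spot with a baseline collected from everywhere. Such a baseline barely touches fluctuations shared around the spot, and brings in remote disturbances. A nearby one costs signal but can cancel proportionally more noise.

Here Oz would keep its posterior background and acquire jaw and movement artifacts. Weak steps would miss significance, and threshold scatter could hide the adaptation. I'd be ordering extra sweeps to fight removable noise.

For this kind of response, an occipital cluster reference can give higher z-scores and steadier contrast thresholds despite smaller amplitudes. I'll pilot repeated blocks, repair bad channels, confirm the compact peak, and subtract the mean of Oz, O1, O2, POz and Iz. Then I'll compare repeatability under both references and set the sweep count from the better one.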